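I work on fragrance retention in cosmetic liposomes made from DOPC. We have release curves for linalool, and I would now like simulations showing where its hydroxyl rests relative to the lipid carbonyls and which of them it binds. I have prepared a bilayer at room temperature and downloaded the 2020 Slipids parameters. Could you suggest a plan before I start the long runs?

Most people choose the release with the best headgroups and check its area, but that misses distorted chain attachments. In POPC, the 2020 update keeps the area while worsening sn-1 order and erasing the ester depth difference.

Whether DOPC suffers likewise needs checking, so run it without linalool under both original and updated Slipids. Compare each C2 and C3 hydrogen's order parameter with available NMR values, treating same-carbon gaps above 0.02 in sn-1 as suspect. Plot both ester densities, and look for sn-1 lying deeper beyond block-averaged uncertainty. Prefer the original unless these tests disagree.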